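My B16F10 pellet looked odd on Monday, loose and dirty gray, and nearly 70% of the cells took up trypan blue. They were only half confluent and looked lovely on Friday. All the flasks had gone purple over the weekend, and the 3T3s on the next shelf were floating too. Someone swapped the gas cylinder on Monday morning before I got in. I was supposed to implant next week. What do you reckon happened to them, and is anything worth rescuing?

The incubator almost certainly ran out of CO2 over the weekend. Without it, bicarbonate medium turns alkaline and purple, and a day or two of that kills cells. Two lines suffering together and Monday's cylinder swap both fit. Ask whoever changed it whether it was empty, and check the incubator log for a temperature drop too.

I wouldn't implant these cells. The survivors may regrow, but they could take unevenly, and a fresh thaw will probably be just as quick.

1. Confirm the incubator is holding 5% CO2 and 37°C, with water in the pan. A dish of fresh medium should be red-orange after a few hours. If it goes purple, use another incubator and check the valves and tubing. A cylinder that emptied early suggests a leak, which soapy water on the fittings will reveal.

2. Thaw an early-passage vial today, or two if you need large numbers, and change the medium tomorrow. Allow three passages, usually seven to ten days, staying below 80% confluence throughout.

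3. Split two days before implanting and harvest at 50 to 70% confluence. You want normal doubling, roughly daily or faster, and viability of at least 95%. If they aren't ready, move the implant back a few days.

4. If you have no frozen stock, rinse off the floaters and give whatever is still attached fresh, warm medium. If the cells are already harvested, spin gently and replate in a T25. Healthy patches should be spreading within three or four days. Give them three passages and a mycoplasma test before use, and ask a neighboring lab for a vial meanwhile.

5. Tell whoever owns the 3T3s and anything else in that incubator, since those cultures are best replaced too.

The gray color alone is no worry, and the looseness fits dead cells. Gray to white is what you want from B16F10, whereas black suggests overgrown cells that take less well. To avoid a repeat, check the cylinder every Friday and ask about an automatic changeover valve.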